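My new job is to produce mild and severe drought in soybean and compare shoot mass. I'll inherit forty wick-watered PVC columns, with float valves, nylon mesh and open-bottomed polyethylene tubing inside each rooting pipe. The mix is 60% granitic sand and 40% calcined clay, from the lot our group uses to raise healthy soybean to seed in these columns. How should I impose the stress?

Inherited equipment makes me pause, because apparatus that delivers water properly can still grow poor plants, leaving no healthy baseline. With soybean, bare PVC pipes give stunted, shallow-rooted plants for reasons nobody has established, and some calcined clay causes necrosis despite wicking well.

Those problems require an unlined pipe or an unsuitable clay. My pipes have their liners, and this very lot carries healthy plants to maturity, so I can use the standard method as it stands.

I'll set the water table 2 cm below the mesh, saturate from above, drain for about four days and sow. After establishment I'll leave the controls alone and lower the other tables by 10 or 30 cm, which should reduce shoot mass by roughly 20% and 55%.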